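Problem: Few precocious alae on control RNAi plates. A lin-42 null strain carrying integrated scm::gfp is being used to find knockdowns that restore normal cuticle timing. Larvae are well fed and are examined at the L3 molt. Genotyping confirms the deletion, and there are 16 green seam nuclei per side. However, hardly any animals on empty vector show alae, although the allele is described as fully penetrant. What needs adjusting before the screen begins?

The strain carries scm::gfp, and full penetrance is the expectation for unmarked animals. This multicopy reporter can almost abolish precocious alae in lin-42 nulls while leaving seam cell number normal, so the 16 nuclei offer no reassurance.

1. Hatch marked and unmarked mutants onto empty-vector food at low density, because starvation also suppresses the phenotype. Plate over four times the number needed to allow for larval arrest.
2. Stage by vulval invagination, after confirming that it coincides with the L3 molt.
3. Under DIC, classify alae as absent, partial or complete in about 20 animals per strain. Compare the any-alae and complete-alae fractions with Fisher's exact test.
4. If the strains differ, screen unmarked mutants, or put elt-5::his-24::mCherry through the same check. It appears to spare the phenotype, whereas mlt-10::gfp removes alae from most animals, although both are hypodermal.
5. Confirm every hit without a reporter.

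Evidence for this interference is limited to alae in one null allele, so let your own comparison settle the diagnosis.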